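# Acetonitrile depletion of serum: dilute in water

When you precipitate abundant proteins with solvent to measure scarce ones in the supernatant, the diluent can decide whether your targets stay soluble. In human serum diluted twentyfold overall, water with 60–65% acetonitrile removes most abundant protein while small, scarce marker proteins, followed as a group, mostly remain dissolved. With PBS or 50 mM phosphate at pH 7.5, the markers leave the supernatant at lower percentages, and that window disappears.

Reaching for PBS out of habit can therefore give a clean-looking supernatant that has lost your targets. Stopping at a gentler 50% leaves more abundant protein, which precipitates mainly between 50% and 60%.

## Why it happens

These buffers differ from water in salt level, ion type and pH control. Added salt is one possible explanation, but phosphate itself or the pH could be responsible. Copy the water recipe before varying its parts.

## What to do

1. Mix 10 µL serum with 70 µL water.
2. Add 120 µL acetonitrile, giving 60%.
3. Incubate for 1 hour at 20 °C.
4. Centrifuge at 12,000 × g for 10 minutes and keep the supernatant.

Expect about 95% removal of the major abundant proteins on average.

## How to check

Individual targets may behave differently from the group, so measure recovery of each.

1. Spike serum with intact target.
2. Precipitate at 60% acetonitrile and your working dilution, comparing water, your usual diluent and 140 mM NaCl.
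3. Redissolve dried supernatants and pellets in the same buffer, then measure target and albumin in both.

Target loss with NaCl but not water points to salt. Loss only in your diluent points to its pH or ingredients. If all three lose target, screen 45–70% acetonitrile in water.

## How far it reaches

Large proteins generally precipitate even with water, so don't count on keeping a large target.

At fivefold dilution, with 10 minutes of bath sonication, water and 60% acetonitrile still remove most protein and leave the markers DcR3 and GDF15 measurable. Don't assume that the diluent effect carries over to that dilution, Tris, ammonium bicarbonate, other pH values or plasma.

## When buffer is still right

PBS or phosphate is fine when you only need to precipitate abundant proteins. Buffered saline also works for size exclusion, once the acetonitrile is removed.

## The decision

When a small, scarce serum target must stay soluble, start with water and 60% acetonitrile. Keep your usual diluent only if it matches water on both target recovery and albumin removal.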